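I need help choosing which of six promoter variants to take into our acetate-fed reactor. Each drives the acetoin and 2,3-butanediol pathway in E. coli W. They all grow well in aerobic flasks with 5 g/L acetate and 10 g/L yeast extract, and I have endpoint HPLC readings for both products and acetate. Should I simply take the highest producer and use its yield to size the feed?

Wait before choosing, because your ranking may mostly reflect conversion of yeast extract. Acetate-free controls will reveal that, but no correction can make these cultures convert acetate.

Rescreen in buffered mineral medium with trace metals, vitamins, 5 g/L acetate and 0.88 g/L aspartate, ideally in an ldhA adhE deletion background, which can help even aerobically. Sum both products, subtract each variant's acetate-free total, and divide by acetate consumed. Rank on that figure. In the reactor, keep the vitamins, give aspartate only at inoculation, and pulse acetate alone back to 4 g/L.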